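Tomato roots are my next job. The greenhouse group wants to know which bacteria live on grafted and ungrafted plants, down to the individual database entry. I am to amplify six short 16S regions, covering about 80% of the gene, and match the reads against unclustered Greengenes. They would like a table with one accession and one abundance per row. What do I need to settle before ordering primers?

I need to know how many entries my reads could single out. Six regions greatly shrink the groups of indistinguishable sequences, but a panel like this against unclustered Greengenes leaves only about 40% of entries unique, even without sequencing errors. Picking one accession per row would often mean breaking a tie arbitrarily.

My own figure takes only computation. I will expand entries with up to three ambiguous bases, discard those with more, and keep distinct sequences. Then I will run in silico PCR, allowing at most two mismatches per primer, and extract only the bases my reads cover. Adding one region at a time, I will group entries that match across all regions and count those left alone.

For the roots, I will assign reads by primer, match them to references and fit abundances jointly. Each group gets an ambiguity, its effective number of candidates: exp(−Σ p ln p), where p is each candidate's share of the group.

I will choose primers from that count and promise the greenhouse a table of groups, abundances and ambiguities.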